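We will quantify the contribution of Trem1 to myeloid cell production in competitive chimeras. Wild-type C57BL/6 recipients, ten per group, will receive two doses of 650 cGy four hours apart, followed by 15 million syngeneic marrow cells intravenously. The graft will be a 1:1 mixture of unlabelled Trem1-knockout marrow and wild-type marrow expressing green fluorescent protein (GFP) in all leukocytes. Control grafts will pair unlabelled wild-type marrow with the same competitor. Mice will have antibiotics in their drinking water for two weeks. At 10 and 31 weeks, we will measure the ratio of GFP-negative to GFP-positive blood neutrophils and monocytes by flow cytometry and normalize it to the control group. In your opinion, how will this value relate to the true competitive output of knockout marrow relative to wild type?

Following the cells from marrow to cytometer, the GFP-negative gate collects both your test donor's progeny and those of any surviving host stem cells. However, 1,300 cGy is myeloablative, and 15 million donor cells should overwhelm the survivors. Radioresistant T cells and tissue macrophages fall outside your gates, while existing host neutrophils and monocytes disappear long before week 10.

I would expect roughly 1–2% host cells or fewer in these lineages. At 2%, a true ratio of 0.50 would read about 0.51 after normalization, and 0.10 would read about 0.12. Even 10% host cells would only move 0.50 to about 0.55, so hiding a real defect would take major host recovery.

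Competitor cells could also be lost through a fitness cost of GFP, or be miscounted if dim. Both groups share that competitor, so a fitness cost largely cancels, and expression in all leukocytes leaves few to cross the gate.

Your normalized value should therefore closely track the knockout's true competitive contribution to circulating neutrophils and monocytes, with 1 meaning equal output and 0.5 about half. Only a near-total defect would be appreciably understated in fold terms. The 31-week value will best reflect long-term stem cell output.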